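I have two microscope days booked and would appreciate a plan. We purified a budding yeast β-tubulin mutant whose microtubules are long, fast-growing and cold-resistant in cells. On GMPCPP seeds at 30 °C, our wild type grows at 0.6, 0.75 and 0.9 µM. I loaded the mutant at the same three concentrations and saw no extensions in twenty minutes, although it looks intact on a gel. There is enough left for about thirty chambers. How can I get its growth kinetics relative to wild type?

Spend your first chambers on lower concentrations of pure mutant. Seeded growth works only within a window: too little tubulin gives no elongation, and too much assembles or aggregates in solution. Your cellular observations suggest that the mutant's window may lie below that of wild type, so repeating the standard concentrations or raising them could miss it entirely.

1. Confirm that wild type still grows at your three concentrations in that day's buffer.
2. Run pure mutant at 0.6, 0.4, 0.3, 0.2, 0.1 and 0.05 µM. Keep going below the point where wild type stops, because a mutant can become measurable at around a third of the usual concentration.
3. If you find growth, collect rates at several concentrations in that range and go to step 6.
4. If no concentration works, mix mutant and wild type 1:1, using 0.3, 0.375 and 0.45 µM of each. Pair these chambers with pure wild type at 0.6, 0.75 and 0.9 µM.
5. Run wild type alone at 0.45 µM. If it stays bare while the blends grow, the mutant is contributing, since inert protein would leave each blend behaving like its wild-type half. If this control grows, lower the totals.
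6. Use the remaining chambers for independent repeats, and fit growth rate against total concentration as v = kC − b. Compare rates at matched totals where you can. Where the windows do not overlap, compare k, since twice the slope indicates twice the apparent on-rate. The apparent critical concentration, b/k, is too long an extrapolation to guide loading.

Blending has thin support, resting on a single mutant, so rely on your own control. Report any such rates as properties of the blend, because the effect need not scale linearly. If blends also fail, a smaller mutant fraction is reasonable but untested. Before calling the protein inactive, pellet a warmed reaction and look for polymer or aggregates.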